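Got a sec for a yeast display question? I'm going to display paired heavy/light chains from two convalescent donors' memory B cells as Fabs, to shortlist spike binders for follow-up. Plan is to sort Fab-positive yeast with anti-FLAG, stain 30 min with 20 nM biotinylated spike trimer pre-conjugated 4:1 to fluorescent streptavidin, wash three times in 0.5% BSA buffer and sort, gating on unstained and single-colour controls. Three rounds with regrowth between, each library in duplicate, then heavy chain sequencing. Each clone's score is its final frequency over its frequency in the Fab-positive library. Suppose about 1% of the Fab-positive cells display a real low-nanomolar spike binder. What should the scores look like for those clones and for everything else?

Each yeast cell carries many copies of one Fab, and your probe is multivalent, so a low-nanomolar binder should stain brightly at 20 nM and hold on through three washes. Each sort keeps a good share of those cells and only a small fraction of the rest, perhaps 0.1–1% with a sensible gate. Starting at 1%, binders should be roughly half the pool or more after one round and dominate after two or three.

The sort would also keep any Fab that binds streptavidin or the fluorophore, so I did wonder about those. But they would have to rival your 1% to take over, and in memory B cells from people who haven't been immunized with those reagents they should be much rarer. You might pick up an occasional one, which ordinary follow-up of a shortlist will expose. Growth and PCR differences can shift a clone's score severalfold, but that is small against a hundredfold or greater advantage at each sort. They will shuffle the ranking without erasing the separation.

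So expect two well-separated groups. If real binders go from 1% to roughly 80–100% of the pool, their abundance-weighted average score will be about 80–100. That average can't exceed 100, although individual clones can. I'd expect a spread from roughly ten to a few hundred, depending on display level, binding and growth. Nearly everything else should score far below 1, with many clones giving no final reads at all, and a few weak binders or sticky clones in between.

Shortlist clones that score above about 10 in both duplicates and have enough starting reads for the ratio to be reliable. Most should be real spike binders. The score isn't an affinity measurement, so a clone at 150 needn't bind more tightly than one at 50.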